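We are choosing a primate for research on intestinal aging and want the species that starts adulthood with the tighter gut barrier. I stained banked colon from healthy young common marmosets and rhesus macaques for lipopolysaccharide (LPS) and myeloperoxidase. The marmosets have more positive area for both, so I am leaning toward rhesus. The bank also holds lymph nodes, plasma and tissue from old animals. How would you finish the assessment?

I would hold off choosing, because those two stains cannot rank barriers across species. They reflect what the tissue retains and which cells live there, as well as what leaks in. Healthy African green monkeys stain more heavily than healthy rhesus, as heavily as some with chronic SIV, despite intact epithelium and nearly LPS-free peripheral nodes. That does not establish what happens in marmosets, so check directly.

First, use the healthy young animals to define a separate baseline for each species. Judge old animals by their departure from it, relative to variation between individuals, and stain both ages together.

Next, stain for claudin-3, trace three or four stitched epithelial stretches at 100×, and calculate 100 × damaged length / total length.

Then stain colon and axillary nodes for both LPS and E. coli. Cross-check against plasma LPS, soluble CD14 and intestinal fatty acid-binding protein, using assays validated for each species.

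If young marmosets have continuous epithelium and clean nodes, their darker colons are no reason to reject them. Breaks together with distant spread would justify your concern.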